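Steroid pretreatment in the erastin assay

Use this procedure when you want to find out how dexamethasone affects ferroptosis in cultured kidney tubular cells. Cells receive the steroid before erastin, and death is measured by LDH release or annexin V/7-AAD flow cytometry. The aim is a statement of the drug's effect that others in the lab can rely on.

1. Seed an early plate and a late plate from the same suspension. This matters most. In a human proximal tubular cell line, dexamethasone increases death relative to vehicle at 16 h of erastin and decreases it at 24 h, so either plate alone gives half the answer.

2. Pretreat with 1 µM dexamethasone or matched vehicle for 16 h on both plates. Holding pretreatment constant leaves erastin exposure as the only difference between them.

3. Add 5 µM erastin, leaving some wells of each group without it. Those wells reveal background death and any harm from pretreatment alone.

4. Include erastin wells with 1 µM ferrostatin-1 and others with 50 µM deferoxamine. Neither death assay identifies ferroptosis, so you need rescue by each before using that word.

5. Read at 16 h and 24 h. If your cells die at another pace, use the start of killing and the point at which vehicle wells show extensive death. Never cancel the late plate because the steroid wells are already doing worse, since that lead need not last.

6. Calculate 100 × released LDH / total LDH after lysis, which allows for differences in cell number. For cytometry, collect floating as well as attached cells so that the dead are counted. Compare steroid with vehicle from the same hour.

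7. Run three independent platings, because wells from one plating do not show whether a pattern repeats.

8. If the direction stays the same, add one time. Go earlier if you saw only protection, and later in any other case. Other lines, steroids and inducers are not known to reverse, so stop there and describe the window you sampled.

9. If the direction flips, a bare "sensitizes" or "protects" would mislead the next user. Enter each result in the lab record with its own hour and direction.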